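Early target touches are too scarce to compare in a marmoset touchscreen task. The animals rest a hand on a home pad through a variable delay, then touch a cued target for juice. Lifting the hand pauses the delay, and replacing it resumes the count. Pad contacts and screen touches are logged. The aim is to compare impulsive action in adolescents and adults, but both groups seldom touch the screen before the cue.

The likely cause is that the score requires a finished reach. Lifting a hand and putting it back takes less effort and may happen several times as often, yet never registers on the screen.

To fix this, recover those movements from the pad log. With ages concealed, inspect lift durations and set limits that exclude contact flicker and long breaks. Count quick pre-cue lifts and returns without a target touch as premature initiations, and early target touches as false alarms. Treat both as main outcomes. Leave out correction trials and express each count per trial for each animal, including repeated lifts.

Define short and long scheduled holds before comparing ages, since differences may emerge only when waiting is hard. Test age, hold category and their interaction, accounting for sex and repeated measures, and report both results.

This scoring rests on rat work with unpenalized holds, so confirm on video that the lifts resemble aborted reaches. Measure general activity separately if restlessness could explain them. Sparse screen touches alone cannot establish equal impulse control.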